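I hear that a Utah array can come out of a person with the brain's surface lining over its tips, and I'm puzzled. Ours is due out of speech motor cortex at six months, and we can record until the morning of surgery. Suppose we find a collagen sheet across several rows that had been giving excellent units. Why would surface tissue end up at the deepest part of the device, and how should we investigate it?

Native pia does turn up over the tips of some human explants, but how it gets there is unresolved. Withdrawal may draw it down over tips that were sitting in cortex. Alternatively, the array may ease outward during the implant period until its tips lie in the pia. The second would be a real device failure, so don't assume the first.

Begin by finding out whether your sheet contains pia, since a collagen signal fits scar equally well. Before any cleaning, scan it by second-harmonic generation, chart its vessels and line them up with those in your pre-insertion photograph. Corresponding paths confirm pia in the sheet. They neither date its arrival nor exclude added scar.

Your recordings offer the best clue to timing. Follow spike amplitude in the matched rows across all sessions. Large units make it unlikely that those rows never penetrated. If they last to the final morning, report displacement during removal as the favored explanation. If they dwindle beforehand, report the timing as unknown. Book that last-morning session, and request the photograph now.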